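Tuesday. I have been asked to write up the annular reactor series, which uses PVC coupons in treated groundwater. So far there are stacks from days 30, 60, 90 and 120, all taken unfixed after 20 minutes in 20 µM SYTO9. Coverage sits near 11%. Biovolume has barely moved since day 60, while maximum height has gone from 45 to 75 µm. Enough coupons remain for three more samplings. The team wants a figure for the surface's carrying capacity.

A carrying capacity presumes that growth has ended, and all I know is that stained volume has stopped rising. Clusters in a film this slight can still take up dye only around the edges, hiding a severalfold gain in cells. The rising height makes me wary, although it tracks cell numbers too loosely to use instead.

My first job is to reslice the largest clusters from all four dates in XZ and YZ. If they are shells, my biovolumes are lower bounds. I cannot tell poor penetration from attenuation or cavities by looking, so I will try longer staining on a spare piece.

The deciding evidence must come from the same coupons I image. I will halve each one, sonicate the unimaged half for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. I need total cells, intact cells and intracellular ATP, each as concentration × pooled volume ÷ sampled area.

If those keep climbing, I will report continued growth and use the stacks for morphology. Until then, my draft will call the plateau inconclusive.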